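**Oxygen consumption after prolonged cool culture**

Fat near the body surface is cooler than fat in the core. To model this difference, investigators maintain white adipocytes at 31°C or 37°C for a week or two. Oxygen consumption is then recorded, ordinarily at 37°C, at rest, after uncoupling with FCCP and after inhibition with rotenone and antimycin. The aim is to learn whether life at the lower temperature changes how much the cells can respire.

A quick reading of matching FCCP peaks would wrongly treat unchanged capacity and depleted reserve as established. At 37°C, cool-adapted adipocytes can lose the advantage in maximal respiration that they display at 31°C, although basal respiration stays two to three times that of controls in either setting.

Therefore, measure both cultures at both temperatures, subtract inhibitor-resistant respiration, and compare maxima within each assay temperature. An advantage confined to 31°C, supported by an interaction test, indicates masking. The evidence is limited to mouse cells from a single laboratory, so verify the effect in each new system.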